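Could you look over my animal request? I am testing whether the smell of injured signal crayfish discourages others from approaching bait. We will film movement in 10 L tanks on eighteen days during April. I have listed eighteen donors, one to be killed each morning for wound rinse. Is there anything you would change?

Three donors may cover the main experiment, and pooling them stops donor differences from masquerading as day effects. Collect 100 mL of rinse from each in one session, filter, combine, and immediately freeze daily portions at −20°C. Thaw one each morning, dilute tenfold, and give 20 mL per tank within 3.5 hours. Northern crayfish rinse keeps about a month this way, but reports are mixed and your species differs. Before committing, compare fresh rinse, frozen rinse and water at that dilution, then continue water controls through April.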